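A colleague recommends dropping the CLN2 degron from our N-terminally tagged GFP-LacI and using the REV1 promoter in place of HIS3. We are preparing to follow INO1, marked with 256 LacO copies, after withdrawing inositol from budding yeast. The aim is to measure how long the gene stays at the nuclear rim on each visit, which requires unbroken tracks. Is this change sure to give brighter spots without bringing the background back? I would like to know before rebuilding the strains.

Yes. For this fusion and array in budding yeast, stable GFP-LacI from the weak REV1 promoter gives spots about 15-fold brighter than the degron version, and the background stays about as low. The degron darkens the nucleus at the price of a barely visible locus. Researchers have yet to pin down why, but the fix works regardless.

Make both changes together. Deleting the degron while keeping the HIS3 promoter would raise the background about tenfold, so the weak promoter is essential. You can leave GFP at the N-terminus and keep your present array. Replace the old reporter completely, pick a few independent transformants, and set your exposure using the new spots.

The extra signal matters for residence times because a spot that vanishes for a few frames can turn one long visit into two short ones. Use the same imaging settings before and after inositol withdrawal, and flag any remaining gaps in the tracks. Go ahead and rebuild the INO1 strains with degron-free GFP-LacI under REV1.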